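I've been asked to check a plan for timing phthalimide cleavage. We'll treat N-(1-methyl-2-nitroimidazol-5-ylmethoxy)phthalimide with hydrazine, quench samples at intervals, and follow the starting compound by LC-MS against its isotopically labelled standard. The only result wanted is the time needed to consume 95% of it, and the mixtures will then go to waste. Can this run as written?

This reaction releases a reagent that is easily assumed to keep as well as its relatives do. When that assumption fails, anything relying on the reagent's survival suffers. And this one, the nitroimidazolylmethyl hydroxylamine, is unstable for unknown reasons. If we wanted a prodrug, I'd avoid it and alkylate the protected hydroxamic acid with the chloromethyl compound, using sodium hydride in cold DMF.

But does our number rely on its survival? We're counting the precursor that remains. A molecule that has been cleaved is gone from that count whether its product lasts or falls apart, and the labelled standard corrects for changes in ionisation. We make no claim about yield. The hydroxylamine may well decompose without making our consumption time wrong, so I'll run the plan unchanged.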